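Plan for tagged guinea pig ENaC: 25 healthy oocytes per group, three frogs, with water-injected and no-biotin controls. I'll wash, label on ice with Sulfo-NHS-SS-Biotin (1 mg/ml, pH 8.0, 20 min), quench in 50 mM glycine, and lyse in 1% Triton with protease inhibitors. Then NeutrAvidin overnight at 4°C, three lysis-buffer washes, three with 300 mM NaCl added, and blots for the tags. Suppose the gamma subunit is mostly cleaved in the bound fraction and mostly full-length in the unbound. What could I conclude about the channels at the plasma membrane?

Your bound fraction should represent protein accessible from outside, while the unbound contains the internal pool plus any surface protein that escaped capture.

The main concern is internal ENaC reaching the beads. If only a few percent of the channels are at the surface, labelling or carrying over even 1% of the rest could contribute noticeably. However, the charged reagent crosses healthy membranes poorly, ice largely stops trafficking, and 50 mM glycine is roughly a thirtyfold excess over your 1.6 mM reagent. Six washes should remove entrained lysate, and the no-biotin control reveals sticking. More decisively, the internal pool is mostly full-length, so contamination would make the bound fraction look less cleaved. It would not create your pattern. Reprobing for a cytosolic protein would document that the oocytes stayed sealed.

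Cleavage during the overnight incubation is also conceivable, but both fractions share the same cold, inhibitor-containing tube until separation. Proteolysis would have to strongly favour biotinylated gamma, which is unlikely.

You could conclude that most of the labelled gamma at the plasma membrane is cleaved, and that the surface is enriched for this form relative to the largely full-length internal pool. That fits processing during delivery or at the surface, without establishing where it occurs. It also doesn't show that the channels are fully active, because that generally requires a second cut in gamma to release its inhibitory segment. Amiloride-sensitive current before and after chymotrypsin would address that separate question.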